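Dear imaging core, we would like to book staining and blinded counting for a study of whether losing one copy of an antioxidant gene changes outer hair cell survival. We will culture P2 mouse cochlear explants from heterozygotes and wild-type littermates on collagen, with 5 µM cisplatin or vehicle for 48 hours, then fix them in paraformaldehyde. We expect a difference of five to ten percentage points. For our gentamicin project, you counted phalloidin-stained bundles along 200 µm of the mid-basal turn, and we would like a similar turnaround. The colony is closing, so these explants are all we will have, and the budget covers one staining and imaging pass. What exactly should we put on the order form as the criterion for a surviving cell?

A difference of five to ten percentage points is small. A 200 µm stretch holds roughly eighty outer hair cells, so your effect amounts to about four to eight cells per field. Misclassifying even a few could erase it or create it.

Phalloidin binds filamentous actin, so a bundle count tells you how many cells still have recognizable stereocilia. An injured hair cell can lose its bundle and remain alive beneath the surface, while apical actin can linger over a dying cell. Supporting cells also form bright actin scars. If the gene affects bundle maintenance under oxidative stress, that would look like a survival difference, and blinding would not correct it. The gentamicin criterion therefore should not carry over automatically.

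We need evidence of the cell body. Myosin VIIa fills the hair cell cytoplasm at this age and stains well after paraformaldehyde. It can persist in debris, so it needs pairing with an intact nucleus. It also labels inner hair cells, but their position across the pillar cells separates them. Prestin is more specific, yet still developing in such young tissue, so weak staining could be mistaken for loss.

A death marker such as cleaved caspase would catch only cells dying at fixation and miss those already gone. Collagen may leave the tissue uneven, but optical sections handle that, and they add imaging time without needing another staining round.

On the form, write: “A surviving outer hair cell is a myosin VIIa-positive cell body in the outer hair cell region containing an intact, uncondensed, unfragmented DAPI-stained nucleus, with or without a bundle, counted blind per 200 µm of mid-basal turn.” Request confocal stacks through the full epithelial depth, and have the antibody confirmed on spare neonatal tissue before your explants are stained. I am confident this measures survival at 48 hours better than bundles do, although detecting so small a difference will still depend on how many animals you have.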